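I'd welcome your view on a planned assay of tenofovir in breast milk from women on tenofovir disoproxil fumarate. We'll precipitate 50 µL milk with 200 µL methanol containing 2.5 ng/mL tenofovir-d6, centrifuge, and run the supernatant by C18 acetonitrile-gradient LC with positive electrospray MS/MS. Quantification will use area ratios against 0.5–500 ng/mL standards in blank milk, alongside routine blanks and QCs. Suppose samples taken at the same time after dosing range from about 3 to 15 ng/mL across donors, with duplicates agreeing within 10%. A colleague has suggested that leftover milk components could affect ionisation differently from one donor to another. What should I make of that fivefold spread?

I'll start with what the methanol leaves behind. It removes protein, but lactose, salts and some lipids remain, and polar tenofovir elutes early on C18, where suppression could well vary between donors. However, tenofovir-d6 enters the source at essentially the same moment and is suppressed with it. Its carbon-bound labels should not exchange, and its six-dalton offset avoids meaningful natural isotope overlap. Deuterium can shift retention slightly, but explaining this spread would require a fivefold difference in suppression between two nearly superimposed peaks, which is implausible.

Then I think about the pellet, tubes and steel. Tenofovir binds protein very little, and although its phosphonate can stick to metal, the labelled standard shares those losses. Injecting roughly 80% methanol may broaden the early peak, but again it affects both alike. The standard is equivalent to 10 ng/mL in milk, nicely within the observed range, and the lowest samples are six times the bottom calibrator. I would expect residual bias of roughly 10 to 15% at most, far short of fivefold.

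The duplicates only show precision, since a donor's matrix effect would repeat in both, so my confidence rests on the internal standard. I would read 3 to 15 ng/mL as real variation in milk concentration, plausibly reflecting absorption, renal clearance, adherence and stage of lactation. I'd run the assay as planned, and spiking six individual blank milks during validation should give your colleague direct confirmation.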